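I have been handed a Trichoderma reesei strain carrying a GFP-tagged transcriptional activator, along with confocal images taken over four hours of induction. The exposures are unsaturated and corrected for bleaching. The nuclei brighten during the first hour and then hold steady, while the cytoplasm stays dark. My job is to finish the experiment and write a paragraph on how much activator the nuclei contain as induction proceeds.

Before I call this a plateau, I have to remember that the microscope sees GFP, which resists proteases and can keep glowing after its partner is destroyed. The dark cytoplasm does not reassure me. Free GFP seems to cross nuclear pores poorly in this fungus, so it could stay put while the activator disappears. Above all, I need a time-matched Western blot that separates the fusion from free GFP.

First I will check that both tag orientations were tested by complementing a deletion strain, since the wrong end can impair function and dim the signal severalfold. Then I will repeat the induction, imaging and immediately freezing biomass at every time point. I will extract cold with protease inhibitors, load about 20 µg per lane and probe with anti-GFP, keeping everything from the fusion down to 27 kDa on the membrane.

My controls will be an untagged strain, a much smaller load of a GFP-only strain, and a stable fusion processed alongside to reveal breakdown during extraction. Imaging the GFP-only strain will show whether free GFP equilibrates across the nuclear envelope.

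From unsaturated bands I will calculate the loading-normalized full-length signal and this ratio:

Intact fraction = full-length signal / sum of all GFP-specific bands.

If it stays high, fluorescence is a reasonable proxy. If it falls, I will take abundance from the full-length band. Whole-cell extracts cannot locate the breakdown, so specifically nuclear amounts will need blots of nuclear fractions.

I will also compare target transcripts, and add cycloheximide, starting around 50 µM, to see whether the band disappears faster than the fluorescence. My earliest images could underestimate the factor, since GFP takes roughly 30 minutes to mature.

For now, I can write only that nuclear GFP fluorescence persisted, and that the amount of intact activator is undetermined and could have fallen.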